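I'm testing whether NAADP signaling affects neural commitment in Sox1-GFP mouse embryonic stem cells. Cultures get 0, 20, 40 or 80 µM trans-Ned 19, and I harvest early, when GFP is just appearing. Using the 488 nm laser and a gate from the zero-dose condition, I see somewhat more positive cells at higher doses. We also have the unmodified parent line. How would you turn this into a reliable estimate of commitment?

Percentages like yours come from counting cells whose total green signal exceeds a boundary, whatever produced the light. Trans-Ned 19 can contribute to that signal even with UV off, so higher doses may reproducibly carry uncommitted cells across. Faint reporters are especially vulnerable. By calculation, moving a normal negative population up one standard deviation turns 0.5% false positives into about 6%.

Here is how I would rerun it.

1. Differentiate the parent line alongside the reporter at 0, 20, 40 and 80 µM, with identical harvesting, washing and acquisition.
2. Draw four boundaries, each at the 99.5th percentile of one parent sample.
3. Score every reporter culture against the boundary for its own concentration. These are your commitment estimates.
4. Apply the zero-dose boundary to the treated parent cells. A rise as large as your original one means drug fluorescence could explain it.
5. Verify any surviving increase independently, for example by measuring Sox1 transcripts.

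The interference has been described by just one laboratory, so rely on your parent line to reveal its size on your cytometer.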